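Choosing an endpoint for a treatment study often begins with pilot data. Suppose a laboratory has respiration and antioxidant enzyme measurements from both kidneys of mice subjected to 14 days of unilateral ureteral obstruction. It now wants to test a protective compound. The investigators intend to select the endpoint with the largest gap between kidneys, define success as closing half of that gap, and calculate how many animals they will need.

All three decisions require the size of the injury, which this pilot cannot supply. Contralateral mitochondria may themselves be substantially impaired after two weeks, and the observed gap equals (obstructed − sham) − (contralateral − sham). A badly affected endpoint can therefore rank last. An enzyme that rises only contralaterally can rank first, and a compound that helps both kidneys equally will close no gap at all.

Repeat the pilot with concurrent sham-operated mice, processing the three kidney groups together at equal protein concentration. For each endpoint, estimate all three differences with confidence intervals, keeping each animal's kidneys paired. Choose the endpoint using the obstructed-to-sham contrast, and define half rescue as:

Target improvement = 0.5 × (sham mean − untreated obstructed mean).

Calculate sample size from this target and the variation between animals. In the treatment study, compare treated with vehicle-treated obstructed kidneys, and retain shams as the reference for recovery. Contralateral impairment has been characterized under too few conditions for a borrowed correction factor to replace these animals.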